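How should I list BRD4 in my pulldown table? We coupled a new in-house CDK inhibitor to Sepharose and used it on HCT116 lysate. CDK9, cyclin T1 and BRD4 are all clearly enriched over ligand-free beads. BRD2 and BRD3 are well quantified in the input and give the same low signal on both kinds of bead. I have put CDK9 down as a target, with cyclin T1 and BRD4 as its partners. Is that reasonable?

**Best answer:** Pulldown tables arise because beads retain both the proteins touching the ligand and whatever remains attached to those proteins during washing. BRD4 can arrive either way, since it has bromodomains and also a C-terminal motif that binds CDK9-cyclin T.

The partner explanation becomes unsafe when BRD2 and BRD3 are enriched too, or when the ligand has a record of enriching the family, as VI16743 and several unrelated kinase inhibitors do. BRD2 and BRD3 lack that motif, so their recovery points toward the acetyl-lysine pockets. In that case you would call all three putative direct binders pending competition, even with CDK9 present.

Your BRD2 and BRD3, however, were measurable in the lysate and stayed at background. They were available, and your beads did not enrich them. You recovered just the family member that recruits CDK9, together with the kinase and its cyclin.

So yes, keep your table as it is, with BRD4 as a likely indirect capture through CDK9-cyclin T1. If you later titrate a selective CDK9 inhibitor, expect BRD4 to follow the kinase off the beads.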